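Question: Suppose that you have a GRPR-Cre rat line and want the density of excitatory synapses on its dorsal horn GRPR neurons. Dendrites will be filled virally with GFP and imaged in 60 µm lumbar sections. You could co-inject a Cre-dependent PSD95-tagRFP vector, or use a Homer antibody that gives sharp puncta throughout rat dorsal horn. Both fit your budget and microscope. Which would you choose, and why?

Model answer: The evidence for the antibody concerns a whole tissue, but the measurement concerns a small population within it. A marker can perform poorly on a minority of cells without changing the tissue's overall appearance, because the majority supply nearly all the signal.

In mice, GRPR neurons are just such a minority. Many of their excitatory synapses are barely detectable with Homer, despite well-labelled neighbours and normal Homer1 mRNA. As the cause is unknown, we can only suspect that rats share the problem. If they do, Homer would make these neurons seem less densely innervated than they are.

I would choose PSD95-tagRFP with the fill, and test the suspicion in a pilot. The mouse doses, about 5 × 10⁹ genome copies of tag vector and 2.6 × 10⁸ of GFP vector per 300 nl, are starting points only. The tag may alter or miss synapses, so I would confirm apposition to glutamatergic boutons and compare spine density with fill-only rats. I would also stain some sections for Homer and score the proportion of tagged puncta lacking it. If almost none lack it and spines stain consistently, the antibody will do. Otherwise, I would count tagRFP puncta on dendrites expressing both constructs.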